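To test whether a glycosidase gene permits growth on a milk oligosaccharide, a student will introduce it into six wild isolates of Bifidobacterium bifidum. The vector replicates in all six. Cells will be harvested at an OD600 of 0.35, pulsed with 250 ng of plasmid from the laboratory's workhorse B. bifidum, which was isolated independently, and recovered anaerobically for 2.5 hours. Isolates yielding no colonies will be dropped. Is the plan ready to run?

Model answer. A single source of modified DNA is being asked to satisfy several different recipients. Because each bacterial strain can have its own restriction repertoire, methylation that suits one may be irrelevant to the next. It may even be a liability, probably where the recipient cleaves methylated sequences.

The workhorse's pattern is not known to suit any of these isolates. Some could be dropped merely because they reject its DNA, narrowing the study for reasons unrelated to sugar use. The small DNA dose, appropriate for matched plasmid, adds to that risk.

The plan therefore needs changing. A same-species donor can give fewer transformants than unmethylated DNA, so it should not be presumed to help even a little. The student should verify the construct in a cloning strain, pass it into dam⁻ dcm⁻ E. coli, and use 0.5–1.5 µg of that preparation per 100 µL of cells. Workhorse DNA should be reserved for any isolate in which methylome data or a direct comparison establishes compatibility.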